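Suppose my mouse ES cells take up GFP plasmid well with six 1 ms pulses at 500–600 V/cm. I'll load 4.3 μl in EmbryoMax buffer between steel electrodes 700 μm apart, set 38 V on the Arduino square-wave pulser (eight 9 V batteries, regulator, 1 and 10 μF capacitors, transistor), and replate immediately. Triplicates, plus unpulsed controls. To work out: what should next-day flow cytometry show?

The nominal field is 38 V across 0.07 cm, or about 543 V/cm, which sits in the middle of the working range. The main question is whether a battery-powered circuit can hold that voltage across a conductive sample for a full millisecond.

A volume of 4.3 μl in a 0.7 mm gap wets about 6 mm² of each electrode. Assuming a saline-like conductivity of roughly 1.5 S/m, the resistance is about 75 Ω and the current about 0.5 A. The capacitors alone would discharge with a time constant of under a millisecond, giving a badly drooping pulse. However, they are there to steady the regulator, and the batteries keep supplying current throughout. Eight batteries give about 72 V, and fresh alkaline cells have a combined internal resistance of roughly 15 Ω, so the supply sags by only about 8 V. That leaves ample headroom above 38 V, and half an amp in millisecond bursts is a modest load for an ordinary power regulator and transistor. The pulses should stay close to square. Losing a volt or two at the transistor and electrode surfaces still leaves more than 500 V/cm.

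Each pulse deposits about 19 mJ, warming the sample by roughly 1°C. Six pulses add about 6°C at most, before any cooling by the steel, which is harmless from room temperature. Immediate replating also keeps exposure to electrode products brief.

Next-day flow cytometry should show a clear GFP-positive population among live single cells in all three pulsed samples, with a broad spread of brightness because cells receive different amounts of plasmid. Unpulsed controls should remain at background and will set the gate. I expect somewhat more debris and fewer recovered cells after pulsing, with transfection efficiency comparable to what these cells normally give at 500–600 V/cm.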